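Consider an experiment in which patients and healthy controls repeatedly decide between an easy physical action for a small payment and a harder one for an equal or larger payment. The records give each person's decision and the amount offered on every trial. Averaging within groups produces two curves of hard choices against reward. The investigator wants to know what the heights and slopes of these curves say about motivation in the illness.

Suppose a fraction p always chooses hard, while the rest do so at rate f. The mean is p + (1 − p)f, so the floor rises and the slope shrinks by the factor 1 − p. If p is tripled in patients, as can happen, they can seem keener at low reward while a high-reward deficit is masked. Normal random effects may miss this mixture. Therefore, count always-hard responders by group and report the comparison with and without them, remembering that exclusion itself lowers means. The imbalance is not universal, so measure p yourself.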